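A metal–organic framework that is unstable in copper solution can capture copper quickly and then release some. Treating a 30-minute reading as a conservative estimate can then overstate equilibrium uptake by roughly 20–30%, even when replicates agree.

This can happen with ZIF-8 in room-temperature copper chloride, at a starting pH near 5.5 and about 0.17 g of copper per gram of solid. Results differ between labs, so check it in your own system. Dose and pH may well change the outcome, so apply no fixed correction.

The cause isn't established. Weakly bound copper may be released as the framework transforms. Alternatively, dissolving framework may raise the pH and precipitate copper, which later redissolves or escapes separation as fine particles. A changed diffraction pattern does not diagnose release, since a chelating sorbent can change phase and keep its copper.

In general, when a solid or its solution changes during a test, uptake need not keep rising. With any sorbent that might transform, take both early and late readings by default. This costs a few extra samples and reveals release without preventing it.

1. Run your sorbent, salt and dose in triplicate with a sorbent-free blank. Measure pH and promptly filtered copper at about 10, 20, 30, 75 and 120 minutes and at 24 hours.
2. Plot concentration against time. If copper rebounds beyond replicate scatter, refilter a late sample more finely to exclude particles. A rise that remains indicates release.
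3. Follow dissolved copper until it is steady. This can take about 75 minutes under the conditions above, but that timing shouldn't be assumed elsewhere.
4. Calculate capacity as q = (C₀ − C)V/m, where C₀ and C are the initial and plateau concentrations, V is solution volume and m is initial sorbent mass. Report any peak separately as transient. If uptake declines, distrust pseudo-second-order parameters, because that model describes only rising uptake.

Early uptake is a valid lower bound for a stable sorbent that binds one solute by simple adsorption at constant pH and temperature. A 30-minute reading is also the right measure for a process that removes the solid at 30 minutes, provided you don't call it equilibrium.

If copper falls and stays level, use a single reading at the earliest plateau time in future tests under the same conditions. If it rebounds, report the late plateau. If it is still changing, extend the test or label the uptake with its contact time.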